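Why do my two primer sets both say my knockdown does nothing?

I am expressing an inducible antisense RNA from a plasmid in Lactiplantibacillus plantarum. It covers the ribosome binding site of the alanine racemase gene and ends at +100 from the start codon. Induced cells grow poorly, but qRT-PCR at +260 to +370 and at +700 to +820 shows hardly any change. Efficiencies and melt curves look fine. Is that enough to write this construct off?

No, because both sets ask whether RNA downstream of the binding site is still there. It can be, even when very little message remains intact at the site itself. Cleavage where the antisense pairs need not destroy the rest.

The fix is **one primer inside the targeted region and one outside it**. Place the forward primer at roughly +10 to +30 and the reverse at +160 to +200. A transcript cut between them gives no product. Don't put both inside, or you will amplify the antisense and its plasmid and hide the knockdown that way. Neither carries the outer primer's site.

Then proceed as follows.

1. Harvest induced and uninduced cells early and late, since antisense levels and silencing can decline. Do the same with an empty-vector strain.
2. Digest DNA with DNase and make cDNA with random primers. One preparation serves all the assays.
3. Run the new pair beside your old ones and a stable reference, adding an amplicon for each later gene in the operon.
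4. Confirm induction by pairing an insert primer with one in the transcribed part of the vector.
5. Work out ΔΔCt = (target Ct − reference Ct) induced − (target Ct − reference Ct) uninduced. The fraction left is 2^(−ΔΔCt). Never average across amplicons.
6. Make sure that the new pair is effectively blank on chromosome-free plasmid and unaffected by inducer in the empty-vector strain. Also reverse-transcribe a 1:1 blend of induced and uninduced RNA. It should land halfway between them in linear quantity, and a lower value suggests interference from the antisense.

A drop confined to the new amplicon means the effect is local. Drops in later genes mean they could contribute to the poor growth. With no drop anywhere, assay racemase activity, since translation might still be blocked.

The evidence for this positional effect is slim, and labs disagree. Some bacteria may clear the entire message, so let the side-by-side comparison tell you what yours does.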